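Can an alga look healthy without photosynthesising? After long darkness, its standard fluorescence ratio can remain respectable although no electron transport is measurable under light. The ratio describes the potential of whatever machinery still fluoresces, without asking it to do sustained work. A test that omits the demanding part of a process cannot reveal failure there.

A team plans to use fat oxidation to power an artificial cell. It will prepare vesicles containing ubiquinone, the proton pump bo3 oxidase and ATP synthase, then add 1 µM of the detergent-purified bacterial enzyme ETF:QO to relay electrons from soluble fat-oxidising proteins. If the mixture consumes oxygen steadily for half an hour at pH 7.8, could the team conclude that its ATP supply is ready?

Here too, the evidence stops short of the work required, and would survive a failure further along. Although electron transport was the stringent test for algae, it is the easy one for these vesicles. Their harder task is to hold the proton gradient that drives ATP synthesis. The team could conclude that electrons reach oxygen, but might be building on a power supply that delivers nothing.

With this enzyme, that is likely. Adding ETF:QO to finished vesicles at 0.5 µM or more impairs ATP synthesis, probably by letting protons escape, even though another electron-feeding enzyme, NDH-2, works when added at 1 µM. The team should combine ATP synthase, oxidase and ETF:QO with liposomes in 0.5% cholate, incubate for 15 minutes at 4 °C, and remove the detergent afterwards. It should then measure ATP directly, crediting only the portion lost when gramicidin collapses the gradient.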